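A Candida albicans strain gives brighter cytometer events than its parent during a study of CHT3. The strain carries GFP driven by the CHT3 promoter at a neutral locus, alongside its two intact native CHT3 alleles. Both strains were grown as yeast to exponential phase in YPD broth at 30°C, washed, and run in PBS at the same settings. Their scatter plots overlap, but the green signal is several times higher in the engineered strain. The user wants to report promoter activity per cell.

The likely explanation is ordinary reporter expression, and the analysis can proceed with these cultures.

Bright events are misleading when a strain lacks Cht3. Homozygous deletion mutants fail to separate in YPD broth, so several cells cross the laser together and their fluorescence is added into one event. Per-cell work with those mutants calls for growing them and their parent on Winge agar and collecting them directly into PBS.

This strain retains both native alleles, and its reporter sits elsewhere in the genome. It therefore still makes the chitinase that releases daughter cells. The overlapping scatter plots agree with that. Moving to a poor agar is unnecessary and could alter the very promoter activity being measured.

Follow the standard procedure.

1. Exclude debris on a plot of forward against side scatter, using the same gate for both strains.
2. Remove routine doublets by plotting area against width for forward scatter, and then do the same for side scatter. Note the fraction retained in each sample.
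3. Confirm that the green signal lies within the detector's range. If it is off scale, lower the gain and rerun both strains.
4. Take the median green fluorescence of each singlet population. Subtract the parent's median from the reporter strain's median to remove autofluorescence.
5. Inspect the histogram as well, and show it if the distribution is broad or has more than one peak.
6. Repeat with independent YPD cultures harvested at the same density, treating each culture as one replicate.

Report the corrected median as GFP fluorescence per cell, together with the medium, temperature and growth phase. Because GFP takes time to mature and then persists, describe it as a readout of promoter activity accumulated over time. No correction for cells per particle is needed.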